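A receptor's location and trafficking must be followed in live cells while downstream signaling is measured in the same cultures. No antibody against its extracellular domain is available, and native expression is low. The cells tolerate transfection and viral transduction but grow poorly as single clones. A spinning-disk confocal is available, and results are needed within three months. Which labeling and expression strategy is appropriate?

Use lentivirus to express the receptor with an extracellular HaloTag or SNAP-tag, and sort a low-expressing polyclonal pool. This avoids cloning and should take four to six weeks. Place the tag after any signal peptide, with a short flexible linker, and use a weak or doxycycline-inducible promoter, since overexpression distorts both trafficking and signaling.

Label surface receptors with a cell-impermeant far-red dye, starting around 100 to 200 nM Halo ligand for 15 minutes. Wash, stimulate and image at 37°C every 15 to 60 seconds. Read signaling in the same cells with a green biosensor, such as an ERK translocation reporter if appropriate, or fix afterward for phospho-staining. That leaves red for an endosomal marker.

First check the tagged construct by transient transfection, then compare the pool's dose response and kinetics with parental cells. Confirm that it signals in cells lacking the native receptor, which could otherwise mask an inactive fusion.

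If the tag disrupts ligand binding, move it to the cytoplasmic end, accepting the loss of surface-selective labeling. A pooled CRISPR knock-in is better when native abundance is essential, but may be too dim.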